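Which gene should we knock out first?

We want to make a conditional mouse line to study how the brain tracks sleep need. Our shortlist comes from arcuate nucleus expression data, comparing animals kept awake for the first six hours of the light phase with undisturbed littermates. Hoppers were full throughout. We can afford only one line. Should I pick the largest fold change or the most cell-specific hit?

Either could buy you a hunger gene. Sleep-deprived mice can shed roughly 5% of their weight beside full hoppers. Findings differ among labs, with intake flat or sharply increased, so first repeat your procedure, recording intake and weight against each animal's same-hour baseline.

Weight loss calls for more than pair-feeding. Include a fasted group free to sleep, or prevent the loss with supplements also offered to controls. Overeating calls for matched rations or no food in either group, and can still conceal a deficit. Choose a gene whose response survives those controls.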